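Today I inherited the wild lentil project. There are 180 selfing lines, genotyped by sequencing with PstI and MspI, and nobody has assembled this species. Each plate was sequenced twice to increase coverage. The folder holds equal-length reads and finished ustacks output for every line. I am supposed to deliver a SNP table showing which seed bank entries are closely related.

That extra coverage makes me wary of cstacks, which can quietly discard most shared tags in deep libraries. I'll instead label every consensus by line and locus, combine them into one FASTQ with uniformly high qualities, and rerun ustacks with `-m 1 -M 1`. One record means one locus, and these are inbreeders. After keeping tags present in 90 or more lines, I'll collapse blastn matches of at least 98% identity. Only then will I align, since duplicate alleles would split reads and conceal SNPs. The evidence is slim, so I'll run cstacks alongside.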